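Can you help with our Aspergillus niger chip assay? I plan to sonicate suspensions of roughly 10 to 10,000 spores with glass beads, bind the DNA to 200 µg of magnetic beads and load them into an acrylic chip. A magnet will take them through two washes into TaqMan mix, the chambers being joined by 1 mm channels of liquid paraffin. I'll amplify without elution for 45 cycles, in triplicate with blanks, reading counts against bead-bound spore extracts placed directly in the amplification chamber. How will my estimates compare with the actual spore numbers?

Your samples travel through the chip while your standards don't, so any beads stranded at the water-paraffin interfaces will lower your estimates. The loss would have to be substantial to matter, though. Losing 10 to 20% delays the signal by only about 0.15 to 0.3 cycles, and a twofold underestimate requires leaving half the beads behind. A 200 µg load forms a visible clump that a suitable magnet should pull through a 1 mm channel largely intact, and losing half would leave an obvious brown deposit. I would expect a small loss, comparable to ordinary qPCR scatter.

Amplifying without elution could also matter, because beads can dim fluorescence or inhibit the reaction. However, your standards are also bead-bound and amplified in the same chamber, so with equal bead mass this largely cancels. Using spore extracts likewise accounts for incomplete lysis and capture, provided you prepare them the same way. Just avoid carrying binding solution in with the standards, since inhibiting them would inflate your sample estimates.

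The remaining issue is sampling at the bottom of the range. An aliquot meant to hold ten spores varies by about three from chance alone, and uneven breakage adds to that. This widens the scatter and may cause an occasional missed replicate, particularly with a single-copy target, but it matters much less by a hundred spores.

Your estimates should therefore track actual spore numbers well across the range, perhaps reading slightly low from transfer losses. With efficient amplification, expect about 3.3 to 3.6 cycles per tenfold dilution. As a rough guide, counts from 100 to 10,000 spores should fall within twofold of the truth and often closer, while those near ten will be more approximate. Bead loss is unlikely to shift your detection limit appreciably.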